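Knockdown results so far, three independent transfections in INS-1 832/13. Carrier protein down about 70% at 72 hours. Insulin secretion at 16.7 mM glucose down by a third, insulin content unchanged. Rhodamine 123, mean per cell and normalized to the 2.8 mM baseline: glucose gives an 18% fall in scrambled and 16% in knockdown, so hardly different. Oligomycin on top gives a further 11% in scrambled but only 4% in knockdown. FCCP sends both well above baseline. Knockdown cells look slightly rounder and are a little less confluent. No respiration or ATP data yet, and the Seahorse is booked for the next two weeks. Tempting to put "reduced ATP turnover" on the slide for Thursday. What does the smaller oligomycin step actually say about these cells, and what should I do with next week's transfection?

Possibly nothing about potential. Quench mode assumes mitochondrial fluorescence stays constant, but in these cells oligomycin can dim it, lowering the cell mean without any hyperpolarization. Your 11% versus 4% could just be different dimming, and neither reproducibility nor a normal FCCP response excludes that.

If your images resolve nuclei, remeasure nuclear regions that mitochondria never enter, which track cytosolic dye. Measure mitochondria separately by spatial high-pass filtering. If they dim while the nucleus stays flat (but rises with FCCP), the step isn't evidence of hyperpolarization. Without resolvable nuclei, leave it uninterpreted.

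A real difference would fit reduced ATP turnover, weaker substrate oxidation or greater proton leak. The similar glucose responses don't settle it, because lower supply and demand can balance out. Rounder, sparser cells may also load differently, and normalization hides differences in resting potential, so compare raw baselines.

For Thursday, I'd write "Reduced secretion, mechanism unresolved" and show the three transfections as paired points.

I'd use next week's transfection mainly to measure ATP/ADP:

1. Seed for matched confluence at 72 hours, with sister wells for the blot, secretion and viability. Include a second siRNA if possible, since the rounding could be off-target.
2. Preincubate at 2.8 mM glucose for one to two hours, then measure ATP/ADP by luciferase assay after 10 minutes at 2.8 or 16.7 mM, with an oligomycin control. A blunted rise favours impaired production, while a preserved one points towards lower demand or a defect elsewhere in secretion.
3. Add 30 mM KCl at low glucose to the secretion assay. A normal response puts the defect upstream of depolarization or in metabolic amplification, while a weak one implicates calcium entry, exocytosis or cell health.
4. Repeat the imaging at 60× for nuclear traces, or with nonquenching TMRM (7.5 nM, equilibrated and kept in the bath), correcting for plasma membrane potential with a bis-oxonol indicator.

Book the next Seahorse slot now and time a transfection for it, running glucose, oligomycin, FCCP and rotenone/antimycin, normalized to cell number. Lower oligomycin-sensitive respiration would justify "reduced ATP turnover", and the leak and maximal rates would help explain why.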